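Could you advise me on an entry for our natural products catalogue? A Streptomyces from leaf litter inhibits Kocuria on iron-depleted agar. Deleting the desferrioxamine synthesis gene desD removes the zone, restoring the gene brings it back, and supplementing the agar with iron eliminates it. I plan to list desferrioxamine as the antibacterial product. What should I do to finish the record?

Test the molecule before listing it. Another product could depend on desD, return with complementation and vanish when iron represses the pathway.

Measure which desferrioxamines your strain releases, and how much. Apply the purified compounds around those concentrations to Kocuria on your original agar, including iron-loaded and solvent controls. Also compare siderophore content and activity in extracts from several low-iron media, using one assay agar. High content without inhibition argues that desferrioxamine is not enough.

List it if natural levels recreate the zone and activity purifies with it. Meanwhile, write "requires desD and low iron; compound unidentified."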